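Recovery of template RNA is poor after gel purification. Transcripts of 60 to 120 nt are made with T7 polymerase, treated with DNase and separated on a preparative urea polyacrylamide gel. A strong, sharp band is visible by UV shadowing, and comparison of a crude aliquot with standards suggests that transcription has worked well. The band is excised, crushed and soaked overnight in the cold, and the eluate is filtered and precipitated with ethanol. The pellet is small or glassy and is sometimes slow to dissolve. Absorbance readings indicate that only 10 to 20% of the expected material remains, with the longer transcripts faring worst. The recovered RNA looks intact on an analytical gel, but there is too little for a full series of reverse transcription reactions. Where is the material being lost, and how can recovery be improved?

Most of the RNA is probably still in the gel, since longer transcripts diffuse out slowly in the cold. Crush finely and rotate overnight at room temperature in at least three gel volumes of 0.3 M sodium acetate (pH 5.2) and 1 mM EDTA, then elute again for two hours. A 6% gel helps, and electroelution is the fallback.

Precipitation is the next suspect, with the glassy pellet suggesting salt, urea or acrylamide carryover. Add 20 µg glycogen and three volumes of ethanol, chill for an hour, spin at top speed for 30 minutes, wash twice with 70% ethanol and dry only briefly.

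To locate the loss, run equal fractions of crude RNA, first eluate, second eluate and redissolved pellet on one gel.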